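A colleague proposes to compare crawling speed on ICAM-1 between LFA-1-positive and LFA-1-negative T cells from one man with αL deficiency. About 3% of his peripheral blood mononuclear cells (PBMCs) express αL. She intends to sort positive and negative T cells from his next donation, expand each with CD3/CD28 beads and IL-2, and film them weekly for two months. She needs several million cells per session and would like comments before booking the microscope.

The main change I recommend is to make the positive line by correcting his deficient cells. Her negative fraction should expand normally. Her positive fraction presumably consists of natural revertant memory cells, and the indications, admittedly anecdotal, are that these do not proliferate with CD3/CD28 or PHA. Growing a bulk line and sorting later will not help, since standard lines have no detectable surface LFA-1 even from donors with revertants.

I would proceed as follows.

1. Reserve uncultured PBMCs first. Stain for αL and T cell subsets, and sequence *ITGAL* in the positive cells without growing them, to confirm reversion.

2. Start a deficient line with PHA and IL-2, and restimulate it through CD3/CD28/CD2.

3. Repair the mutation in part of that line with CRISPR-Cas9 and a donor template. Keep a mock-edited portion as the negative partner.

4. Stain after four days, expecting around 20–30% of cells to express αL. Sort these and expand both partners on the same schedule.

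5. Confirm restored ICAM-1 adhesion and migration, with a healthy donor line for reference, before starting the weekly series.

6. Test the natural revertants before giving up on them. Label unsorted PBMCs with a division dye and stimulate for five days. Stain αL only on a day-0 aliquot and at harvest, so that bound antibody cannot influence growth. Compare division and absolute counts of positive and negative cells within CD4, CD8 or γδ subsets. Go mainly by whether the positives divide, because activated naive cells gain memory markers and confuse a memory-only comparison.

If the revertants divide, she can try sorting them into feeder or IL-7/IL-15 cultures, though neither is a proven way to grow them. It also remains open whether corrected cells behave like natural revertants, so her conclusions should concern restored LFA-1 function. She should book the microscope for the corrected and mock-edited pair.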